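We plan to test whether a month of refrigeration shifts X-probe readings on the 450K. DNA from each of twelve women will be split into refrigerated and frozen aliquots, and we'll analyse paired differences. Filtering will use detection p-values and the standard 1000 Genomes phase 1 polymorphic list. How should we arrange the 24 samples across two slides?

Layout only helps if the probes can answer the question, and you are relying on an array-wide filter for one chromosome. Anything outside such a filter's coverage slips through. Indeed, that list, Chen 2013, flags no X or Y probes, although its cross-reactive companion does. You'll keep roughly 150–180 X probes that a recent annotation would flag at frequencies above 1%.

Those probes create false differences when the compared samples differ in genotype. Your paired aliquots contain the same DNA, so a variant cannot by itself produce a storage difference. Go ahead with your pipeline. Put six complete pairs on each slide, balance treatments across positions, convert all samples together, and run the paired analysis.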